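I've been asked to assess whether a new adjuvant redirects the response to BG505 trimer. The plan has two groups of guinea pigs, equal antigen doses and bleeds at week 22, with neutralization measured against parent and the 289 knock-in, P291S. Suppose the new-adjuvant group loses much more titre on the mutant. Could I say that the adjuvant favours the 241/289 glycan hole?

The whole claim would hang on one variant, with nothing showing that it preserves what it ought to. Different interactions lean on the same parts of a protein, and whichever I meant to remove gets credit for everything lost. I remember an influenza polymerase mutant that seems to move faster because it can't bind RNA caps. It has also let go of a host enzyme, which is probably part of the reason.

What else does my mutant lose? Recognition by C3/V4 antibodies, through either the added glycan or the missing proline. An adjuvant that boosts those would give the same result, and we might reject it for a bias it doesn't have. How often this happens isn't known.

So I could claim greater P291S sensitivity, but not greater hole specificity. I'll test both groups on separate 241, 289 and 465 knock-ins and on mutants at 339, 392 and 357–360, flagging ID50s under half of parent. Losses at 357–360 and 339/392, with 241 unaffected, would point to C3/V4. I'll argue for the hole only if 241 escapes, the C3/V4 mutants stay largely sensitive, and footprints exclude fusion-peptide antibodies.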